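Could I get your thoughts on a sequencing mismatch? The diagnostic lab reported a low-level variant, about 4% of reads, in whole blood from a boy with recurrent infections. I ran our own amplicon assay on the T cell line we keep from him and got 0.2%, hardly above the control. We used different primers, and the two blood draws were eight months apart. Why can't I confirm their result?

Most likely both results are right, because you tested different cells. Whole blood DNA comes largely from granulocytes, whereas your line represents only the T cells that grew. A heterozygous variant at 4% means about 8% of cells carry it (4% if X-linked), and they could all be outside the T lineage. Treat your 0.2% as not detected.

These are the possibilities, in the order I'd consider them:

- The variant is confined to another lineage, or mutant T cells were outgrown in culture. Testing uncultured, sorted populations separates the two.
- Your primers miss the mutant allele or also amplify a pseudogene that dilutes it. Check both primer pairs for specificity and underlying polymorphisms, and redesign if needed.
- Their call is an artifact. Ask for the variant read count, strand balance, background at that position and whether it was independently confirmed.
- The clone changed over eight months. Compare the blood differentials and treatment history, including any transfusion or transplant.

The quickest test is to run your assay on their original DNA, and ideally send them your line's DNA. If you get about 4%, your assay works and the difference lies in the samples. If you still get background, the disagreement is technical, and droplet digital PCR or sequencing with unique molecular identifiers should settle it. Use around 50 to 100 ng of DNA with several negative controls, since read depth cannot make up for too few templates.

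At the next draw, keep some whole blood and separate granulocytes, monocytes, T, B and NK cells without culture. The Ficoll pellet gives you granulocytes after red cell lysis. If a draw is difficult, try frozen PBMCs and the earliest vial of the line.

I wouldn't dismiss the diagnostic finding on this evidence. If the variant is present in fresh T cells but disappears during expansion, it may impair their growth or survival, or simply sit in cells that divide poorly, as can happen with revertant memory T cells in LFA-1 deficiency. If he has an inherited defect in the same gene, check whether the variant repairs it, and sequence uncultured memory T cells sorted by expression of that protein.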